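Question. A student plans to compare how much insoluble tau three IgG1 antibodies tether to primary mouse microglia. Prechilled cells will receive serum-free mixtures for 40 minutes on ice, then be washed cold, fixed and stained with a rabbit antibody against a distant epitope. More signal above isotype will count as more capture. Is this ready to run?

Model answer. One standing amount is being used to judge arrival, which misleads if departures differ between groups. A steady number of ticks on a mouse can similarly conceal fed larvae leaving as others attach. In microglia kept warm for hours, effective IgG1 can lower tau staining, whereas preventing Fcγ receptor binding raises it, probably because internalised tau is poorly destroyed.

That inversion needs working endocytosis and lysosomal digestion. These cells remain on ice, where both effectively stop but surface binding continues. No antibody can dim its wells by speeding clearance, so the signal reflects captured tau. The student should proceed as planned, compare each candidate with its isotype, and report the brightest as tethering the most.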